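A receptor biologist would naturally assume that if point mutations in a membrane-spanning helix prevent the receptor's removal from the cell surface, replacing the whole helix must do so too. Yet a featureless all-valine helix can permit normal removal. The small changes interfere, by an unknown mechanism.

The idea to learn is that a partly altered segment can obstruct a process that runs well when the segment is wholly replaced.

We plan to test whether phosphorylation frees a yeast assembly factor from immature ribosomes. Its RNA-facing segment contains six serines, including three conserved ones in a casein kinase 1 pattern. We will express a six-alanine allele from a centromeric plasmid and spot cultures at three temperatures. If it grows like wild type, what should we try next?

This plan lets wholesale replacement speak for every lesser change, although it may remove the very thing that would jam the process.

| Receptor | Assembly factor |
|---|---|
| Membrane helix | Serine cluster |
| Removal from the surface | Release from the particle |
| Point mutations block removal | A few alanines may block release |
| All-valine helix works | All-alanine cluster may work |

Normal growth could thus be misread as showing that phosphorylation is dispensable. The cases share a pattern only, and their missing experiments are opposite: the receptor biologist needs the complete replacement, whereas we need partial ones.

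**Remember:** Six alanines can conceal a defect that three reveal, probably because the factor then binds loosely enough to leave unaided. How often this happens is unknown.

**Do:** Without waiting for the growth result, mutate the conserved trio, overlapping pairs within it, and the trio plus an adjacent serine. Compare growth and gradient distribution with wild type and the full mutant, then check RNA processing in the strain with the greatest retention.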